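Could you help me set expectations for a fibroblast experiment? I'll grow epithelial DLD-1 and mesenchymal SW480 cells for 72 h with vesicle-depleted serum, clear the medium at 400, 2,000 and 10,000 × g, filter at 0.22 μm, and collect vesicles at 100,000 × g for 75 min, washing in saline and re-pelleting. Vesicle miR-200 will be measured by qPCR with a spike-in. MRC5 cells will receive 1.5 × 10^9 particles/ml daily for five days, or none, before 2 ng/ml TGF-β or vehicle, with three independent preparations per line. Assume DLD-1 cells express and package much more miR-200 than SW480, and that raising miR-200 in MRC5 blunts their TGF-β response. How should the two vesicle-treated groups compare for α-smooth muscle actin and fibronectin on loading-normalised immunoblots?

The immunoblots report how much α-smooth muscle actin and fibronectin the fibroblasts contain, whatever component of the pellet caused the change. The comparison therefore depends on whether DLD-1 preparations deliver enough miR-200 and whether anything else opposes it.

Argonaute-bound miR-200 could accompany the vesicles and give the same qPCR signal. However, small free complexes sediment poorly in 75 minutes at 100,000 × g, and washing reduces carryover further. They also lack an efficient route into the cytoplasm. To explain the effect, they would have to survive both spins and provide most of the functional delivery, which is unlikely. Even then, the attribution would change rather than the ranking.

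Dose also matters, since individual microRNAs often average well below one copy per vesicle. Here, though, each cell is offered roughly thousands to tens of thousands of particles daily for five days, against a low fibroblast miR-200 background, making a partial effect plausible. If delivery failed, cellular miR-200 would stay flat and both groups should respond much like cells given TGF-β alone.

Vesicle-associated TGF-β could raise both markers and mask suppression. Its contribution is probably small beside 2 ng/ml of active cytokine, and the vehicle groups would reveal substantial activation.

After TGF-β, DLD-1 vesicle-treated fibroblasts should therefore show less α-smooth muscle actin and fibronectin than SW480 vesicle-treated fibroblasts, which should resemble the stimulated no-vesicle control. Expect blunted induction, with little difference under vehicle. Establishing miR-200 as the responsible cargo would additionally require inhibiting it.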